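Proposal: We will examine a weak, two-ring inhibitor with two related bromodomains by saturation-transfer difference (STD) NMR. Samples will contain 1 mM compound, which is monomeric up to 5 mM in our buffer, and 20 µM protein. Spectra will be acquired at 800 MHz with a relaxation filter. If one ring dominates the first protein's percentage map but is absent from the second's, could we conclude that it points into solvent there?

Review: Compound aggregation is the customary objection, but you are well within the monomeric range.

My concern is that absence is being interpreted in a readout with more than one prerequisite. A real event goes unrecorded if any other prerequisite fails. Fly geneticists meet this when a recombination reporter inside a native gene stays dark in certain cells, possibly because those cells shut down the surrounding gene. Darkness cannot show that recombination failed.

Your ring must both touch protein and retain detectable lines. In galectin–sugar complexes, contacting protons can become too broad to give STD at this same ligand excess, probably owing to exchange. Whether your inhibitor does so is untested, but the filter would worsen the loss, and you might call a buried ring exposed.

Please add a spectrum of the inhibitor alone under matching conditions, and compare it with an unfiltered off-resonance spectrum for each protein before any normalization. Sharp ring signals lacking STD would support "no contact detected". Severe broadening specific to that ring and dependent on protein would instead suggest involvement, and a competitor should reverse it. In that event, present no percentage map for that bromodomain. Mark broadened and STD-positive protons separately, and base a qualitative interpretation on both.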